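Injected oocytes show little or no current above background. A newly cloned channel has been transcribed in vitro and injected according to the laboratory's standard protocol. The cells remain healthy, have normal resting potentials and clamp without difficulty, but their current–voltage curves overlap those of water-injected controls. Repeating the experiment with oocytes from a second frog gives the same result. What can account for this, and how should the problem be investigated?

Most likely the channel is either not being made, not reaching the surface or not being opened. Healthy cells from two frogs make oocyte quality an unlikely cause.

- The RNA or construct may be faulty, so check this first. Look for one full-length band on a denaturing gel and sequence the whole insert. Confirm the promoter, Kozak sequence, capping and downstream linearization. A vector with globin UTRs and a poly(A) tract often helps.
- The stimulus may be wrong. Guided by related channels, try wider voltage steps, a more negative holding potential, ligands, pH changes or other permeant ions.
- A partner may be missing, or the protein retained internally. Coexpress likely subunits and look for retention motifs.
- Expression may simply be slow. Compare 5, 25, 50 and 90 ng over days two to seven, provided the cells stay healthy. Most channels need far less RNA and time, but wild-type polycystin-2 at 90 ng can look silent on day five and give current on day seven. Old, heavily injected oocytes can develop leak or endogenous currents, so check any late current against same-age water controls and a nonconducting pore mutant.

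The most informative experiment is to transcribe and inject a known channel alongside untagged and tagged versions of the new one. Failure of the control implicates RNA preparation, injection or recording. Otherwise, use a western blot and surface biotinylation. Absent protein indicates a translation or stability problem, internal protein indicates trafficking, and surface protein points to gating or a nonfunctional clone.

If it stays silent, try mammalian cells, or organelle or bilayer recording for an intracellular protein, before concluding that it does not conduct.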